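# PMA alone activates NF-κB in essentially all human T and B cells, but not robustly in monocytes

When choosing positive controls for NF-κB phospho-flow in human peripheral blood mononuclear cells (PBMCs), it is natural to expect that T cells need PMA plus ionomycin, and that PMA alone will leave many unshifted. Instead, 50 nM PMA for 30 minutes activates NF-κB in the entire T cell population, as well as the entire B cell population. Activation is read as IκBα loss and increased p65 phosphorylation at S529 and S536. PMA activates protein kinase C, which lies upstream of IκB kinase.

Monocytes show no robust response to the same PMA treatment, and the reason isn't established. They respond strongly to 100 ng/mL ultrapure LPS, which does not activate NF-κB in T or B cells at 30 minutes.

These patterns apply to cultured PBMCs from healthy donors. Don't assume that they extend to other doses or times, freshly isolated or thawed cells, whole blood or patient samples, or that ionomycin adds nothing. PMA plus ionomycin remains the usual control for readouts that need calcium-dependent NFAT signaling, such as T cell IL-2 production.

The following protocol works.

1. Prepare vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS tubes for each donor, with 200 μL per tube.
2. Stimulate for 30 minutes in a 37°C water bath.
3. Add 2 mL of BD Phosflow Lyse/Fix buffer and incubate for 10 minutes at 37°C.
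4. Permeabilize in BD Perm Buffer II for 30 minutes on ice, then block and stain for IκBα, phospho-p65 and lineage markers.
5. Gate T cells, B cells and monocytes using CD3, CD20 and HLA-DR, and compare each lineage with its own vehicle control.

A lineage that responds to its positive control may still need priming to respond to a test ligand. To see robust responses to 10 μM ADP-heptose in T cells and monocytes, which otherwise respond minimally, prime with 1,000 U/mL IFN-γ for 16 hours. B cells respond without it. Start with this priming before calling a lineage unresponsive to a similar ligand.

To check the controls in your own preparation, run the three tubes from one donor alongside a PMA plus ionomycin tube. Confirm that PMA alone shifts essentially all T and B cells, and count the cells in each gate to catch any monocyte loss.

For this assay, use PMA alone as the positive control for both T and B cells, and use LPS for monocytes.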